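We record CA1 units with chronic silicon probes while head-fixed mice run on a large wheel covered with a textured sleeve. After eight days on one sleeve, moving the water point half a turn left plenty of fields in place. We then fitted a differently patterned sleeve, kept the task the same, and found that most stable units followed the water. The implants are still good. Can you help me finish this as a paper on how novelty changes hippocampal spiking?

Writing it up now could credit novelty with something caused by the sleeve coming second. A second environment with an unchanged task can favor goal coding even after it is well learned.

Keep the mice on the replacement sleeve, with water fixed, until their revolutions equal those on the original. Move the water half a turn again and compare each animal's goal-referenced share with its original baseline. Claim novelty only if the share drops back, since a sustained excess points to history. Persistence has little evidence behind it and labs report mixed outcomes, so your wheel needs its own check.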